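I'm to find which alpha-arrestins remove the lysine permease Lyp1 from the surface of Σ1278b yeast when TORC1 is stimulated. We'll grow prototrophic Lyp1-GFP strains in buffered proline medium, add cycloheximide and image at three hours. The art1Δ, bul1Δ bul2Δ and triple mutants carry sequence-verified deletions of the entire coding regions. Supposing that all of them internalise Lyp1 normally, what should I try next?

Most people would suspect leftover adaptor activity, but these strains have no coding sequence left to supply it.

What bothers me is that I'd be removing components and scoring only the end result. Any other way of reaching that result would cover for them. Malaria parasites seem less sensitive to a drug that blocks their isoprenoid synthesis when plasma supplies a substitute lipid, so the medium itself can determine how essential a pathway looks.

Our medium has such a history with a related permease. In proline-grown cells, cycloheximide internalises Can1 without Art1 or Bul1/2, by an unknown mechanism, whereas on ammonium it needs Bul1/2. For Lyp1 that's only a suspicion, but I could be crossing off the right adaptors.

So before deleting more genes, I'd run the same strains on proline and on 10 mM ammonium sulfate side by side, at pH 6.1. I'd add no amino acids, since a transported substrate can bring in an adaptor requirement of its own. After confirming that untreated cells keep Lyp1 at the surface in both media, I'd give 50 µg/mL cycloheximide for three hours. If proline is hiding a requirement, a mutant should retain surface Lyp1 on ammonium alone. Either way, I'd report each medium separately.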